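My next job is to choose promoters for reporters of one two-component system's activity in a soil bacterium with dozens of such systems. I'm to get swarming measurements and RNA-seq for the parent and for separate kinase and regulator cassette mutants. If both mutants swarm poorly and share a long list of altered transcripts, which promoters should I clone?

These profiles come from cells that have lost one protein but may retain its partner, so shared changes needn't reflect lost signalling. In one Burkholderia system, both singles disturb swarming and expression while the double is nearly normal. Mine could too.

I'll request the double, assay it beside both singles and the parent, and treat changes confined to singles as possible side effects. That won't prove direct regulation, and I'll miss targets if the system is inactive in our medium. I'll clone candidates only from the double-versus-parent list.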